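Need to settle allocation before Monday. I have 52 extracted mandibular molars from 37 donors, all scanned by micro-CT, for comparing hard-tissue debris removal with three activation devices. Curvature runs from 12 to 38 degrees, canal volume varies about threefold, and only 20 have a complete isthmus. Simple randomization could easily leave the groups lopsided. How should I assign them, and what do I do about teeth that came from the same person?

Use stratified randomization with matched triplets, giving 17 teeth per group and one spare.

- Separate the teeth by isthmus first, since it strongly affects debris retention. The 20 with a complete isthmus make six triplets, and the other 32 make ten.
- Within each stratum, sort by canal volume and form triplets, swapping near neighbours to match curvature.
- Make the last triplet from three of the four leftovers, and use the spare to rehearse the protocol.
- Randomly assign one tooth per triplet to each device, using a recorded seed.

Keep teeth from the same donor, but put them in different groups wherever possible. Set that rule beforehand and redraw allocations that break it. Include donor as a random effect in the analysis, or, if that model won't fit with so many single-tooth donors, use donor-clustered standard errors. Adjust for isthmus, volume, curvature and pre-activation debris.

If the triplets match poorly, use minimization with a random element, which handles several variables more easily. Either way, check balance using group means and spreads rather than p-values.

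If your schedule allows, fix the procedure by Monday but allocate after instrumentation and the second scan. You can then match on actual debris volume, and teeth lost to file separation won't unbalance the groups. Have a colleague hold the code so segmentation stays blind.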